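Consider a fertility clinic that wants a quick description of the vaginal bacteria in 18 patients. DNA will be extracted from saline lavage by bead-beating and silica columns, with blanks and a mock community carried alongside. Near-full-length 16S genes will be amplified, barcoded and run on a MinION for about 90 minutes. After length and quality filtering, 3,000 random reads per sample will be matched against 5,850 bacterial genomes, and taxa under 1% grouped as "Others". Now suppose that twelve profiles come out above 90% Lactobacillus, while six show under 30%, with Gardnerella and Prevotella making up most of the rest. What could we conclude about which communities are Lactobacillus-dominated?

Let's follow a sample from lavage to read count. Saline dilutes the bacteria and brings along human cells, but dilution preserves proportions, and the blanks reveal reagent DNA. Beads shear DNA as well as breaking tough Lactobacillus walls, though a 1.5 kb target generally survives, and the columns have little reason to favour one genus.

The primers select as well as amplify, and some common 16S primers match Gardnerella poorly. Could that create false dominance? To turn a true 50% Lactobacillus into 90%, we would need a ninefold bias. Poor primers can manage that, but abundant Gardnerella in six profiles argues against severe dropout, and the mock gives a direct check if it includes that genus.

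Are 3,000 reads enough? The 95% sampling margin is roughly one percentage point at 90% and under two at 30%, against a gap of over sixty points. We may miss very rare taxa, but they cannot decide dominance.

Provided the blanks and mock behave, we can conclude that twelve communities are Lactobacillus-dominated and six are not, being rich in Gardnerella and Prevotella instead. These are relative 16S abundances at the time of sampling, so they do not measure bacterial load or by themselves diagnose bacterial vaginosis.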